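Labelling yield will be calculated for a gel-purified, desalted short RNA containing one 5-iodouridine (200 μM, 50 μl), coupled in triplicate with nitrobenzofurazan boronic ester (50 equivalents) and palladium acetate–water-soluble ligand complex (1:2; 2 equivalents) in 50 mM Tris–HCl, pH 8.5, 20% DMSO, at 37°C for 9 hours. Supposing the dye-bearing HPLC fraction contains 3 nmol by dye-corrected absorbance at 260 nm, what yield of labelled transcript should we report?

Suzuki coupling replaces the iodine on the uracil with the dye, so each transcript can gain one label, and moles of product compare directly with moles of starting RNA. The RNA is limiting, at 200 μM × 50 μl = 10 nmol. Nitrobenzofurazan also absorbs at 260 nm, which would inflate the apparent amount of product, but the 3 nmol figure is already corrected for this.

We will therefore report a 30% isolated yield of labelled transcript (3 nmol from 10 nmol), giving the mean and standard deviation of the three reactions. This figure includes losses during workup and HPLC, so conversion in the reaction itself may be higher.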